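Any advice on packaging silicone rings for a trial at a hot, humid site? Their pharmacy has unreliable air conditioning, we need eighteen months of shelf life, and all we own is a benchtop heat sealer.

Seal each ring in its own aluminium foil laminate pouch, which your sealer can probably handle. Choose a pharmaceutical grade with a polyester outside, at least 9 microns of foil and a polyethylene sealing layer. Metallised film is a poorer barrier. Pack in a dry room, adding desiccant only if the drug is moisture sensitive.

Buy pouches with three sides already sealed, and aim for a closing seal 8 to 10 mm wide. Start around 160 to 180 °C for one to two seconds, then adjust using peel and dye leak tests. If your sealer struggles, borrow a constant heat model or use a contract packer.

Foil won't protect against heat, so run stability on packed rings at 30 °C/75% RH for at least eighteen months and 40 °C/75% RH for six. Test content, degradants and release, and check the liner early, as it can absorb drug from the ring. If it does, try a low sorption liner.

At the site, keep cartons off the floor in the coolest interior room with a temperature logger, and agree excursion limits beforehand. If the rings don't tolerate 40 °C, hold stock centrally and ship every three months.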